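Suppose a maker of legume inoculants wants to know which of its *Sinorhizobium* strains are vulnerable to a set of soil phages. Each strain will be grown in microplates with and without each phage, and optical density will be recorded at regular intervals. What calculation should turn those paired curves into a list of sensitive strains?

The usual virulence index compares areas only until the control becomes stationary, so later lysis cannot affect it. To see this, let C be the control's accumulated area and D the area lost through infection. Their comparison gives R = (C − D)/C. If the curves coincide until the plateau, D is zero and R is one, however completely the culture collapses afterwards. Only a later endpoint lets D grow.

Such delays occur in related Elvirus jumbo phages on their *Pseudomonas aeruginosa* isolation hosts in plant-based LB. Their cause is unsettled, and the timing alone doesn't show that stationary phase triggers lysis. The arithmetic holds whatever the mechanism, so the next step is the same: check whether rhizobia show late suppression too.

Score triplicate curves at the plateau and at 24 hours, running longer if these strains plateau late. Take R below 0.8 as a provisional definition of sensitivity, and give its first crossing time as speed. Look for single plaques, on 0.3% top agar for jumbo phages, and leave hits without them unconfirmed. Keep either window where calls match, and adopt the longer one if it consistently reveals extra positives.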